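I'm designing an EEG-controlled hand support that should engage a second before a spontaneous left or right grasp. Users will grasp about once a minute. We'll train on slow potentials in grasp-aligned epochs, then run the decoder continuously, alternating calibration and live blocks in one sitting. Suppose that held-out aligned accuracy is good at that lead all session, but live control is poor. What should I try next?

Electrode drift is the usual suspect, but it would also spoil your interleaved calibration blocks. I would look instead at your reliance on a stand-in score for the ability you need. When such a score also responds to something incidental, it can report a property that isn't there. Ecologists meet this with merged land cover maps: disagreement among sources lowers the habitat scores, so species in badly mapped places appear to avoid almost everything.

Your score responds to how long the potentials linger. A state present at the grasp is still visible a second earlier, but the same state may occur often while the hands stay still. Calibration hides those occasions, whereas live use meets them all. You would overestimate the available warning, and could waste months tuning classifiers.

Action-aligned accuracy can rise early without forecasting the choice, with a lead that mirrors relaxation time. Rebuild the analysis from the continuous recording, taking past-only windows at fixed intervals. Label them left, right or nothing within, say, half a second, one second and two, and retain natural frequencies when testing. Score held-out log loss for side and timing separately. Check the old curve against a simulation with matching dynamics and randomly gated grasps, which label permutation can't replace. These steps come from models and need plenty of data, but promise only the warning that the forward test supports.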